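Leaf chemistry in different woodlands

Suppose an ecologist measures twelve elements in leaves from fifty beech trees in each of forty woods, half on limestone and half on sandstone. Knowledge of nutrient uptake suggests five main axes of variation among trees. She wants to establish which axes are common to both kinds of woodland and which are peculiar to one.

When groups truly share a component, giving them identical loadings for it sacrifices almost no explained variance. Separately estimated loadings, by contrast, drift apart through noise and rotational mixing. They often miss a congruence cutoff of .95 even when rotated for maximal agreement, so falling short cannot rule out sharing.

The ecologist should therefore use common and cluster-specific simultaneous component analysis. She standardizes within woods and writes Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ, where C contains s universal loading columns and Bₖ contains 5−s for bedrock k. Pooled data initialize C, and each bedrock's residuals initialize Bₖ.

From the singular value decomposition Xᵢ[C, Bₖ] = UDVᵀ, she calculates scores Fᵢ = √50·UVᵀ. She re-estimates C by regressing all data on common scores, and Bₖ by regressing each bedrock's data on specific scores, alternating until convergence.

Repeating this for s from zero to five traces the cost of sharing. She selects the value after which explained variance declines steeply and rotates C separately for interpretation. Neighboring solutions deserve inspection, since merely similar axes can appear common.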